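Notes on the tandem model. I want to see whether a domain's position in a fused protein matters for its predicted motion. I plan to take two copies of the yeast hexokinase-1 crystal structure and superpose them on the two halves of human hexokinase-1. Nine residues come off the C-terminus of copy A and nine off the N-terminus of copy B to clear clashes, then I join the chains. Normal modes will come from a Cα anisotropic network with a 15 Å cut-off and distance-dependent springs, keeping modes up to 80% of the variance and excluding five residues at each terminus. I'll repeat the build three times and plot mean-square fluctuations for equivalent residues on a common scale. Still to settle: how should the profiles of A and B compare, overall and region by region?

The network sees only geometry, so the copies would match if their surroundings were equivalent. The human halves are joined head to tail, though, so A and B meet the junction through different surfaces. The softest modes will be bending and twisting about that junction, with amplitudes growing away from the hinge axes. Rebuilding checks only reproducibility, since this asymmetry recurs each time. Equal-sized copies should share the motion fairly evenly, and ranking them needs the calculation. I expect broadly comparable overall amplitudes and some shared loop peaks, but clearly different regional profiles, with A damped around its C-terminal attachment, B around its N-terminal attachment, and each most mobile far from the junction.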